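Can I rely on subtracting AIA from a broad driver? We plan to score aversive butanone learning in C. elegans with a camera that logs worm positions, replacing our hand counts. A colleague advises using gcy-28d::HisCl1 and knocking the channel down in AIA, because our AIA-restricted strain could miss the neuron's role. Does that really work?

Yes. Histamine during conditioning nearly abolishes learning in the gcy-28d line, and AIA-directed knockdown restores it, revealing a contribution that restricted lines can miss. Camera scoring changes none of that.

Inject equal concentrations of sense and antisense HisCl1 plasmids driven by the long ins-1 promoter into the broad line. Look for spread with an equivalent knockdown of coexpressed GFP. Condition both strains, including no-odor and no-histamine groups, then wash and film them on histamine-free plates. Read restored learning in the histamine-treated knockdown animals as evidence that AIA contributes.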